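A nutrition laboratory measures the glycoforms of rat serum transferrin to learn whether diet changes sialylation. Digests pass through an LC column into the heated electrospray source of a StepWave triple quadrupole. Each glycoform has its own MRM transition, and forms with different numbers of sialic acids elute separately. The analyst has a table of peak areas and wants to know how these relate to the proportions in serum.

Suppose N molecules of a sialylated glycopeptide elute, and a fraction f lose one sialic acid before mass selection. With response r, the parent area is P = rN(1 − f), which understates its abundance.

The damaged molecules appear in the smaller glycoform's channel. Because they formed after the column, they keep the parent's retention time. Assuming similar response, their area there is D = rNf. Therefore

F = D/(D + P) ≈ f.

Now divide the loss into a fraction s during spraying and drying and a fraction c of the survivors during acceleration through the cone region:

f = s + (1 − s)c.

If c is nearly zero throughout a cone ramp, F stays near s, however large s is. A flat ramp therefore cannot establish that molecules survive.

To reduce s, vary desolvation temperature, desolvation gas and the weaker factor, capillary voltage, in a factorial design with repeated center points. Fit both F and P, then select low F with usable P. Evidence that s dominates is narrow, and c may matter for short peptides, so test cone voltage and offset too.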